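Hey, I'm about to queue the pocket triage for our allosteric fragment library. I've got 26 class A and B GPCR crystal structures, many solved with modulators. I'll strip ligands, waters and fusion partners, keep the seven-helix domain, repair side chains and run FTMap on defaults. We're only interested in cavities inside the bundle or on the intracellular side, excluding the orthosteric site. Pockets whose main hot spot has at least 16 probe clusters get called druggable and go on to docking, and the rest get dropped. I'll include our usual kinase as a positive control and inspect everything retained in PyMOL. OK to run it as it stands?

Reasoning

Could a poor pocket score well here? Removing a fusion partner can leave an artificial cavity, and a rebuilt side chain can open one. But you'll inspect everything retained, so I expect you to catch most of those. Does the missing membrane matter? It would for lipid-facing sites, which you've excluded. Could real pockets be closed? Some could, though that matters less in your modulator-bound structures.

So can an open, useful pocket still fall below 16? I think it can. FTMap keeps only a handful of the best clusters for each of its 16 probe types. That gives roughly a hundred clusters to share across the whole protein. A pocket's count therefore depends on its competitors as well as its own quality.

What competes in your structures? The emptied orthosteric site does. It is often deep and enclosed, and it can hold several strong hot spots. Ignoring it afterwards doesn't return those clusters to the other pockets. Exposed grooves between helices may take a few more. A real allosteric site could then score ten and be dropped.

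Would your checks reveal that? I doubt it. The kinase's ATP site is usually the dominant pocket, so it says little about finding a secondary one. PyMOL inspection covers only the survivors. Your modulator complexes are a better test, because you already know that those pockets bind something.

I wouldn't queue it unchanged. I'm fairly confident that the cutoff risks losing real sites, though I can't say how many. Mask the orthosteric site during mapping, taking care to leave neighbouring allosteric cavities accessible. Then run the structures with known internal or intracellular modulators first, and see how those sites score. Masking changes the counts, so set your cutoff from that result before dropping anything.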